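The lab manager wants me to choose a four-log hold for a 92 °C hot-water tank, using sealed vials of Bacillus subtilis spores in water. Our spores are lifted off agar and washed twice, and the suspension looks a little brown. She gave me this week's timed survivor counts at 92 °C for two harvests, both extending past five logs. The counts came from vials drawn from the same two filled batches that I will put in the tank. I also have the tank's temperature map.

Brown, lightly washed spores from agar make me ask where the kill data came from. Such spores survive wet heat longer than gradient-purified ones, even when core water, calcium dipicolinate and germination agree. Had the counts come from a purified portion, I could easily set too short a hold. But they came from the same batches of vials I will use, at the right temperature and in the right liquid. Whatever resistance goes with this level of washing is already in the numbers, so I can work from them as usual.

1. I will copy the batch identifiers and preparation details into the run record, so it is clear which material the hold covers.

2. For each harvest, I will divide the surviving count N by the starting count N0 and plot log10(N/N0) against time at 92 °C.

3. I will find where each curve crosses −4. If it is straight over that range, D = −1/slope gives the time for a tenfold kill, and 4 × D gives my answer. If it has a shoulder or tail, I will take the crossing time directly. The data reach far enough that I need no extrapolation.

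4. I will take the longer of the two times and add a margin for batch variation.

5. I will locate the coldest spot on the temperature map, time how long a probed vial takes to reach 92 °C there with the tank loaded, and add that lag.

6. I will run the full cycle with the slower-dying batch at that spot and plate it alongside an unheated control, making sure the starting count and plated volume can demonstrate four logs.

Purifying a portion for comparison would add nothing to this decision, and no extra allowance for crudeness is needed. I can calculate the hold this afternoon.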